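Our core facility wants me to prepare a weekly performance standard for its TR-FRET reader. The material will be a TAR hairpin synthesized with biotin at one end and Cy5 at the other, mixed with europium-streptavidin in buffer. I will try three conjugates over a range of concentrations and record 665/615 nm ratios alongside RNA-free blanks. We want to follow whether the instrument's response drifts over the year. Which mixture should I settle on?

I should titrate each conjugate against the RNA and take the mixture with the strongest reproducible ratio over blank, within the detector's linear range. A large, steady signal will make drift easiest to see.

That would be a poor way to choose reagents for measuring Tat peptide binding to TAR. There, streptavidin formats stay bright after the binding bulge is deleted, so I would need labeled mutants and unlabeled competitors to pick a design before thinking about intensity.

My standard, however, has biotin and Cy5 on the same molecule. There is no peptide, and I am making no claim about recognition of the bulge. Streptavidin binding to biotin is supposed to bring the dyes together, and all I ask is whether the reader reports that light consistently. A hairpin that glowed equally well without its bulge would serve just as well, so a mutant would not alter my choice.

I'll go with the brightest mixture that replicates well, aliquot the reagents from single lots, fix the reader settings, and log both channels and their ratio every week.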